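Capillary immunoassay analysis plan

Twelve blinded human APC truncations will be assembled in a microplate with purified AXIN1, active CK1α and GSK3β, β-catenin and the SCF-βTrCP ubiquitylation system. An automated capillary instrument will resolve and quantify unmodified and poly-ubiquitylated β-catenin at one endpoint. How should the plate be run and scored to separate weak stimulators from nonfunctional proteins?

Every comparison well will receive the same partially inhibitory dose of the GSK3 inhibitor CHIR-99021. Without it, weak stimulators resemble no APC, as the narrow separation arises in the reaction itself.

A preliminary plate will select the dose by testing wild type and no APC from vehicle upward. We expect an approximately sixfold window at 5 µM after 30 minutes, using 150 nM AXIN1-kinase complex and 5 mM ATP. Each trace will be scored as poly-ubiquitylated area over total β-catenin area, and constructs consistently exceeding the inhibited no-APC wells will count as stimulators.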